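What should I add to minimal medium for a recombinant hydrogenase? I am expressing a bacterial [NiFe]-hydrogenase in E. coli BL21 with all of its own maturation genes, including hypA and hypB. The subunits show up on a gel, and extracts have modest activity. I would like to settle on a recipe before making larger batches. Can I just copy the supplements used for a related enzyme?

Hydrogenase activity in BL21 peaks at different nickel doses in different systems, and nobody knows why. Cupriavidus necator soluble hydrogenase in M9 autoinduction needs added nickel, but 1 µM is enough even without a permease, and 25–100 µM adds nothing or costs activity. Its IPTG-induced regulatory hydrogenase can keep improving up to 100 µM, even with a permease. A borrowed recipe could therefore miss in either direction.

Grow triplicate cultures with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, keeping induction and harvest identical. Record growth, which may suffer at the top dose, and measure activity per milligram of protein, since gel bands cannot show maturation. Adopt the lowest concentration that gives maximal activity.

Keep hypA and hypB, because extra nickel only partly makes up for their absence with the soluble enzyme. That enzyme also gains two- to threefold from a permease such as HoxN1, a benefit that more nickel will not reproduce.

The evidence is thin and labs disagree, so let your own cultures decide.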